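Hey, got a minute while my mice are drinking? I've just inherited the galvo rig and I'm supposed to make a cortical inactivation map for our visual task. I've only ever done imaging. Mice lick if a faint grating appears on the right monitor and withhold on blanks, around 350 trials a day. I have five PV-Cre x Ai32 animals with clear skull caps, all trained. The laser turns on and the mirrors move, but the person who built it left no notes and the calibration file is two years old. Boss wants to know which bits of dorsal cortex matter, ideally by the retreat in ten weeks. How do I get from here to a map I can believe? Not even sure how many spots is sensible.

Ten weeks is enough for a coarse map. I'd use 16 spots, eight per hemisphere, covering V1, lateral and medial visual areas, parietal, retrosplenial, S1, M1 and M2. Suppression spreads 1 to 2 mm, so finer spacing adds little.

Spend two weeks on the rig, starting with your laser safety officer. Recalibrate by stepping mirror voltages over graph paper at skull height, measure power at each position, and check that the beam blanks during moves. Align to bregma daily.

Then pilot left V1, which should reduce hits. Try 473 nm, 40 Hz and 2 to 4 mW mean power, from just before the grating through the response window, with a 100 to 200 ms ramp down. If nothing happens, check cap clarity and confirm silencing electrophysiologically before mapping.

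Map for five weeks, with light on a random third of trials. That gives roughly 850 trials per spot across mice, split between gratings and blanks, including a control spot on the cement. Use a masking flash and move the mirrors on every trial, since mice can hear them.

Plot changes in hits and false alarms separately, because motor sites may simply stop licking. Believe spots that differ from the cement control, appear in at least four mice and replicate across odd and even sessions. Use the remaining time to retest those at lower power, and also bilaterally, alternating the beam rapidly between sides with the same light per site as in the map.

The bilateral test matters because unbalancing the hemispheres can bias reports and exaggerate an area's sensory role. This may not hold in your visual task, so check whether left V1 silencing lowers false alarms and right raises them. If that bias cancels bilaterally, use the remaining d' loss to estimate the sensory contribution.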